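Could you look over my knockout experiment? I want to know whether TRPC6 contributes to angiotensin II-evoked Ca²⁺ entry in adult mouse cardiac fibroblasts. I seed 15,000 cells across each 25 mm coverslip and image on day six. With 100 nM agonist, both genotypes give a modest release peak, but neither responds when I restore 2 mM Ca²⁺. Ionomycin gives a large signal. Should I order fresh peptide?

The Ca²⁺ responses of these fibroblasts depend on how closely together they have grown. Yours start near 30 cells/mm². By day six, such cultures are typically myofibroblast-like, with reduced release and little or no entry. Fresh peptide would not fix that, and flat wild-type traces leave your knockout untested.

Change the seeding first, aiming above roughly 300 cells/mm² locally.

1. Pre-plate each genotype in a flask for 24 hours, then trypsinize and count.
2. Deposit 10,000 cells in 10 µL on a dry coverslip. Keeping this bead no wider than 6 mm matters most.
3. Incubate for one to two hours without letting it dry, then gently top up to 2 mL.
4. Exchange serum for 0.01% bovine serum albumin at least 24 hours before recording.
5. Measure single cells in the patch interior, matching density and culture age between genotypes.

Compare genotypes only once wild-type cells show sustained entry. The target is provisional, so if entry stays absent, count nuclei, stain for α-smooth muscle actin, and try several densities.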